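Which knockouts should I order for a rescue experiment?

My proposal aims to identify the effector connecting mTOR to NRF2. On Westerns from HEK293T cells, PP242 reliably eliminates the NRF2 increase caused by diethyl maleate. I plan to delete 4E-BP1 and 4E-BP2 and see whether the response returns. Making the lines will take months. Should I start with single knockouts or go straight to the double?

Hold the order until you know that mTOR is the relevant target. In HEK293T cells, NRF2 induction can fail under PP242 yet proceed under Torin1, rapamycin or starvation. The leading explanation is an off-target effect, which would be just as reproducible as an on-target one. NRF2's instability does not guarantee that it needs mTORC1.

1. Set up vehicle, PP242, Torin1, rapamycin, and serum and amino acid withdrawal together, each with and without about four hours of diethyl maleate. Start Torin1 at 250 nM and rapamycin at 20–100 nM. Keep oxygen constant, because hypoxia can weaken induction by electrophiles.

2. Probe NRF2, phospho-S6K and phospho-4E-BP1, plus phospho-AKT Ser473 if you will discuss mTORC2. Titrate PP242 and Torin1 until they suppress the markers equally. This pair matters most, since they are different molecules that block the same active site. Rapamycin spares much 4E-BP1 phosphorylation and acute mTORC2 activity, so it cannot settle the question.

3. Normalize NRF2 to loading and calculate induction as the value with activator minus the value without. Test each treatment's induction directly against vehicle's.

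4. If only PP242 blocks at matched suppression, report a probable off-target effect and rethink the aim. If Torin1 blocks too, mTOR is plausible and genetic work is worthwhile. For now, your proposal can say that PP242 prevents induction, possibly independently of mTOR.

5. Next, stop degradation with 10 μM MG-132 or 2 μM MLN4924 for three to four hours, with and without PP242. Normal NRF2 buildup argues against reduced synthesis. Less buildup, or lower global translation, still does not identify the target.

The discrepancy rests on limited blotting in one line, without genetic confirmation or a known alternative target, and other labs' results are mixed. Check it with your activator before committing months to knockouts.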